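An experiment underrates any input that its baseline already contains. Consider testing whether an immune receptor recognizes one of the body's own proteins. You compare presenting cells given that protein with cells given nothing. But the second group can stimulate the receptor too, probably by making and displaying the protein themselves, and so you reject a genuine receptor. Giving nothing did not mean that they had nothing.

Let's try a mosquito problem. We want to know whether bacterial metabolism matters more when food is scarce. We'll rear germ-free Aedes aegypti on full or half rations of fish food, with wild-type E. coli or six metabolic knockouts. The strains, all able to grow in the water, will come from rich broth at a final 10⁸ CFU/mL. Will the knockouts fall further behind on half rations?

Once again, we are restricting one supply while leaving another open, which tends to flatten the comparison. The presenting cells probably had their own protein, and our larvae have a hundred million digestible bacteria per millilitre. Even nondividing E. coli at that density can slowly carry about half of larvae to adulthood. This dose can hide a knockout's defect completely, probably by feeding them, and I suspect it could on half rations too. We might then dismiss pathways that hungry larvae need.

So run both rations from about 10³ CFU/mL, checking that wild type supports development on each. The bacteria must then build themselves from the food we're varying. Measure their numbers in water and washed larvae, so that poor growth isn't mistaken for poor metabolic support, and add 10⁸ wells to learn which defects can be rescued.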